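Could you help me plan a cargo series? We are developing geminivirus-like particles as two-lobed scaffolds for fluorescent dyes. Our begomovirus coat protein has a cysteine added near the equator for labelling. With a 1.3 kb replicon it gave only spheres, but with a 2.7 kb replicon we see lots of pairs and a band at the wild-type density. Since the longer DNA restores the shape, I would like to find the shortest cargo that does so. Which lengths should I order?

Hold the order until you know that anything was restored. Spheres with short DNA and pairs with long DNA are just what a broken equatorial interface can produce. The pairs may be doubles, meaning separate isometric shells that probably share a DNA strand. Their density would support packaging but cannot establish fusion.

1. Prepare the unmodified protein alongside yours with both replicons, neither expressing coat protein. Treat the samples alike, since doubles appear to be fragile.

2. Have a colleague score coded images. This is the deciding step. Accept a particle as geminate (G) only if a straight seam crosses its entire width. Log pairs of rounded shells lacking that seam as D, singles as I, and doubtful objects separately.

3. Compare G/(G + D + I) and G/(G + D) between proteins, using class averages if the seams are indistinct.

4. If your variant makes real geminates, order intermediate lengths. If only the control does, move the cysteine first. Otherwise your series would merely find the length at which doubles appear, and your scaffold might separate during labelling.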